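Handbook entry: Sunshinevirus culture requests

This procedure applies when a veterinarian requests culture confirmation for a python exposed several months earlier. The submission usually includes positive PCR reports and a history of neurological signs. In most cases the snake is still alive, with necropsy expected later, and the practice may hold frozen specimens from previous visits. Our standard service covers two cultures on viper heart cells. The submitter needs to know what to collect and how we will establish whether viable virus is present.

Culture a filtered oral-cloacal swab, selected from a series for its high qPCR load, together with a separate pool of liver and kidney. Do not spend either culture on brain or lung. In persistent infection, these organs commonly show microscopic changes yet fail to yield virus.

1. **Start sampling during life.** Request weekly combined oral-cloacal swabs in buffered saline, with a portion of each frozen. If euthanasia is imminent, request several swabs beforehand. Much of the advantage of swabs probably comes from having a choice.
2. **Obtain archived swabs.** Shedding varies and generally weakens after about seven months, so older specimens may be better.
3. **Rank by qPCR.** Take the highest load for each animal, as there is no validated cut-off. Check blood PCR if swabs are only sporadically and weakly positive. Negative blood then raises the possibility of contamination from a cage-mate, although blood can lag by weeks.
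4. **Clean up the chosen swab.** Vortex, clarify and filter at 0.45 µm, and include antibacterial and antifungal agents in the medium. This makes a dirty specimen usable.
5. **Prepare the necropsy pool.** Homogenise liver and kidney together and clarify. The organs tend to agree, so one culture covers both.
6. **Keep the remainder.** Fix brain and lung to document disease, and freeze spare fluid and tissue for further attempts.
7. **Verify growth.** Passage roughly weekly and inspect for syncytia, using uninfected animals' samples as controls. Confirm by supernatant qPCR, because appearance alone cannot identify the virus.
8. **Follow up failures.** If neither culture grows virus, use another high-load swab. Negative tissues cannot clear the animal.

A positive swab culture demonstrates infectious shedding without locating virus within lesions. Support for this procedure is limited to a little work in carpet pythons, so compare specimen types afresh for acute cases, other hosts or other cells.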